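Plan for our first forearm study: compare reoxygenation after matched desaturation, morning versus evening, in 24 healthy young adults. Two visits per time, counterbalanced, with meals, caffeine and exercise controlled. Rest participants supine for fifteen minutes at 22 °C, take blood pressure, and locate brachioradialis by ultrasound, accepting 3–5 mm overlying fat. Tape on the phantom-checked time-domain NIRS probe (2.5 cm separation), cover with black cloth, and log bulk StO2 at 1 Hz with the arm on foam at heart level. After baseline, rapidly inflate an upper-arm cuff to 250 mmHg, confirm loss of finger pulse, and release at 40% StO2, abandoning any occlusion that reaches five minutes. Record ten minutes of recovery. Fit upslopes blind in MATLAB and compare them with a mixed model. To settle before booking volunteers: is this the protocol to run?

Two limits compete during each occlusion, so I want to estimate whether saturation reaches 40% before five minutes pass. Resting forearm muscle uses roughly 20 to 40 micromoles of oxygen per liter of tissue each minute, against a combined hemoglobin and myoglobin capacity of perhaps 400 to 500 micromoles per liter. That implies a fall of about four to ten percentage points per minute. Starting near 70%, reaching 40% would take roughly three to seven minutes. A bulk reading also includes slowly desaturating superficial tissue, and the decline often flattens late.

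The time limit therefore sits within the plausible range of times needed. Many occlusions could be abandoned, selectively removing people with higher starting saturation or slower oxygen consumption. If either varies between morning and evening, the missing visits would depend on the very comparison being tested. A mixed model would not reliably rescue that, and a phantom check cannot show that living forearms will reach the target.

My other concerns are smaller. Fat of 3 to 5 mm leaves useful muscle sensitivity at 2.5 cm separation, and each person serves as their own control. Rapid inflation to 250 mmHg with pulse confirmation should prevent meaningful inflow. Sampling at 1 Hz gives around ten points on the early upslope, enough for a fit, and ten minutes covers recovery. Occlusion durations will differ, but that is inherent in matching desaturation.

I would not book the full study yet, because I think substantial, selective loss of visits is a real risk, although my estimates cannot fix its frequency. My one change is to set the release target from a small pilot of five-minute occlusions, morning and evening, using this probe. I would choose a common value that everyone reaches with time to spare, perhaps around 50%, and then run the remaining protocol as written, keeping the five-minute limit.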